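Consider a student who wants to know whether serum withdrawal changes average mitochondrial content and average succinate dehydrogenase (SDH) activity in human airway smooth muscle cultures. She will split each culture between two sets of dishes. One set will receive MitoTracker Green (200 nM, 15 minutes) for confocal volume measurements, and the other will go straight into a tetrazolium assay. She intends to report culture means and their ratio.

This dye loading depresses maximal SDH activity when airway smooth muscle cells are stained and then assayed. Here, however, the cells supplying the rates are never stained, and the question requires only population averages. The design is sound as it stands.

The student should calculate mitochondrial volume over cell volume in the stained dishes, using the same dye for both conditions, and obtain rates from the linear rise in optical density at 570 nm in the unstained dishes. She can then divide each culture's mean rate by its mean volume density and compare the conditions.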